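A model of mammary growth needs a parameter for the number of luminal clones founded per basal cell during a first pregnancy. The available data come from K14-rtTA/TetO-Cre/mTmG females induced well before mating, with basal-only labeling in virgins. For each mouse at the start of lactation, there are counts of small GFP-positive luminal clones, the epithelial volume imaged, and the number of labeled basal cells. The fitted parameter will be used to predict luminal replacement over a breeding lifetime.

Begin with the ways a luminal clone becomes green. It can inherit the label from a basal cell, descend from a rare luminal cell marked during induction, or recombine during pregnancy without doxycycline, as this driver permits. Call the respective densities per epithelial volume B, P and L. For sparse clones, they approximately add:

Induced density I = B + P + L.

Dividing I by the labeled basal cell density, D, assumes that P and L vanish. Yet L could be the whole signal, and virgin tissue cannot measure it.

Never-induced mice with every transgene, matched for stage and parity, supply a density U that estimates L. Therefore:

(I − U)/D ≈ (B + P)/D.

Use group means and obtain uncertainty by resampling mice. Measure U locally, since the evidence for leak is limited and qualitative.

Because P remains, this estimates a ceiling on conversion per basal cell counted at harvest. Before adopting a positive value, test whether near-complete luminal labeling becomes diluted. If U is unavailable or indistinguishable from I, retain zero conversion as the working model. Otherwise, the lifetime prediction may simply compound leak.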